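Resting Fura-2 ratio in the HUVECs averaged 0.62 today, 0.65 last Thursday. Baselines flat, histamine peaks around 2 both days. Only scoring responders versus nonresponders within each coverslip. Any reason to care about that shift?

No. A shift from 0.65 to 0.62 is about 5%, well within ordinary day-to-day variation for Fura-2, and small differences in loading, background, illumination or temperature can easily account for it. Flat baselines and histamine peaks around 2 on both days indicate that the cells and the rig are behaving consistently.

The difference is also only about 2% of your histamine response, and you are scoring within each coverslip, so it should have no practical effect on who counts as a responder. Keep measuring each cell's rise from its own baseline, apply the same threshold rule on both days, and carry on.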